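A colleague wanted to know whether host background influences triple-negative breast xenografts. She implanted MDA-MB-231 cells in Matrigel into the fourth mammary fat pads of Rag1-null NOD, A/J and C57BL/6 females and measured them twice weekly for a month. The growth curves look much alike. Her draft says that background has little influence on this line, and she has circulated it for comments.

The conclusion reaches beyond the design. Strain differences can be undetectable in the fat pad yet clear under the skin, and even a very precise fat pad result cannot settle what happens there. The fat pad may supply support that restrictive hosts otherwise lack, though that explanation is untested. Moving entirely to the flank would leave another gap, because the effect of a stromal gene such as integrin α11 can be detectable only in the fat pad. She should cross strain with site.

1. Randomize mice within each strain to subcutaneous flank or fourth fat pad implantation. This is the essential change. Include NOD, BALB/c and C57BL/6 to span the expected range.
2. Use age-matched females and one cell preparation. Start with 2.5 million cells in 100 µL of phosphate-buffered saline. Leave out Matrigel unless engraftment needs it, since it might also conceal stromal differences.
3. Pilot both sites to settle timing and estimate variance for group sizes.
4. Measure for four weeks, calculating volume as length × width²/2. Compare sites near day 21, because ulceration and necrosis develop above roughly 500 mm³.
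5. Fit log volume to strain, site, time and their interactions, with a random effect for mouse. Test the strain-by-site interaction directly and give strain ratios with confidence intervals at each site. Nest any histology images within tumors.
6. Compare NOD with C57BL/6 in the flank to check that the assay can reveal a host effect. Expect larger tumors in NOD.

The evidence for masking rests on one line and does not fully separate site from sex and surgery, so she needs her own matched estimate. For now, her draft should say, "We detected no strain difference in fat pad tumor size with Matrigel at this dose and time. Subcutaneous growth was not tested."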